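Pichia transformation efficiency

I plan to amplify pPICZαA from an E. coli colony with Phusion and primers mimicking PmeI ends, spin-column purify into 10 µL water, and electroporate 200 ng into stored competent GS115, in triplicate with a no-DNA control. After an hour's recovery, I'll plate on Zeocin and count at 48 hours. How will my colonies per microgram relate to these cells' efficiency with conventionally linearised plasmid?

PmeI makes a blunt cut within the AOX1 promoter, and Phusion leaves blunt ends, so your product will present the same homology arms as digested plasmid. It will lack bacterial methylation and, with ordinary primers, 5′ phosphates, but homologous integration needs neither. Phusion errors over about 3.6 kb will rarely disable the Zeocin marker. Carried-over circular template is scarce and integrates poorly, so it will contribute almost nothing, and the column removes the salts that would impair electroporation.

Expect about the same colonies per microgram as these cells would give with 200 ng of PmeI-cut plasmid under the same recovery and counting conditions, within ordinary electroporation scatter of roughly twofold.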